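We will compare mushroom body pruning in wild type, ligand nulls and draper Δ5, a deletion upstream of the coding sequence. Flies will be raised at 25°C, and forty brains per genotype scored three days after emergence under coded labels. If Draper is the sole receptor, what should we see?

Comments: Coded labels dispose of scorer bias. However, the design equates throttled transcription with no product, and throttled genes often make enough to matter. Engineered bacterial T7 promoters keep expressing under saturating repressor, possibly because polymerase slips in after DNA replication.

Δ5 likewise still yields Draper. Expect most of its mushroom bodies to look normal even if no other receptor exists, a gap easily misread as redundancy. A coding null gives a fully penetrant defect, so amend the protocol.

1. Add an allele that disrupts an essential exon shared by all isoforms.
2. Verify protein loss in pupal brains, checking which forms the antibody detects.
3. Score all four genotypes together for penetrance and severity.
4. Pursue another receptor only if the verified null stays milder than the ligand mutant.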